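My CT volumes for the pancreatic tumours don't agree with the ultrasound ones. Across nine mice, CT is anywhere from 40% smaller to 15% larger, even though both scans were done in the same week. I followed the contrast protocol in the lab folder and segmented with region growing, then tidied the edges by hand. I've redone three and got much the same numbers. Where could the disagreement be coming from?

My best bet is that the CT isn't showing the true tumour edge. Pancreatic tumours look much like the neighbouring pancreas and bowel, so region growing can capture only part of an unevenly enhanced mass, or leak into gut. That would explain errors in both directions with a bias towards smaller volumes. Your repeats show that you're consistent, but would reproduce the same mistake.

Check which agent and delay the lab protocol uses. Intravenous iohexol clears within minutes in mice and may leave the tumour unenhanced. Fenestra LC mainly shows vessels at first, but by 24 hours it can make spontaneous KPC tumours patchily bright, so growing from a bright seed misses the dim parts. If that's your protocol, contour the whole mass, separating it from liver and spleen by shape and position. In other models, check uptake against a precontrast scan.

The next suspect is the ultrasound. Volumes calculated from diameters can be badly wrong for lobulated tumours, and length times width squared over two overestimates flat ones. Gas shadowing can also hide the deep edge. Use a contoured 3D sweep if you can, or at least three perpendicular diameters multiplied together and by 0.52.

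Timing could also contribute. A tumour that doubles in ten days grows about 30% in four, so the same week isn't necessarily close enough.

To separate these, first plot the percentage difference against the days between scans, keeping track of which came first. A trend points to growth. Then measure three matching diameters on both scans in your worst few mice. If the diameters agree but the volumes don't, look at the formula and for holes in the CT mask. If they differ, find which image has the ambiguous edge.

Next time, scan three or four mice both ways under one anaesthetic, ultrasound first. If your protocol permits, try dilute intraperitoneal iohexol about eight minutes before CT to outline the tumour surface, and contour every few slices by hand with interpolation. Should they still disagree, image just before a scheduled endpoint and weigh the trimmed tumours, taking 1 mg as roughly 1 cubic millimetre. Use whichever method tracks weight better, and don't mix the two in one growth curve.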